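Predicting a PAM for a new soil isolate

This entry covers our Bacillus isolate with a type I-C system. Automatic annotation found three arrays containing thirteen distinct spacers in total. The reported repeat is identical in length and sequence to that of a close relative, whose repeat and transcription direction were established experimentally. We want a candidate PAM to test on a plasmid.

Short arrays sometimes receive a truncated repeat call, leaving the missing bases on every spacer and spoiling both matches and flanks. Here the reported repeat equals an experimentally established one over its whole length, so no bases are missing. Use the spacers as annotated.

1. Orient the arrays to match the relative, because a reversed array puts the motif on the wrong side.
2. Search phage and plasmid sequences, excluding CRISPR arrays, whose flanks would only show repeats.
3. Extend each hit across the entire spacer before applying the usual mismatch limit, since local alignments can omit mismatched ends.
4. Take ten bases from each side on the strand matching the spacer, so that positions are comparable.
5. Remove redundant hits, so that a frequently sequenced phage cannot dominate.
6. Plot both flanks. Expect a type I motif directly against the protospacer's 5′ end, and require support from several spacers, because one spacer's targets may share flanks through ancestry.
7. Compare target plasmids with and without the motif in an interference assay, because sequence evidence alone is provisional.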